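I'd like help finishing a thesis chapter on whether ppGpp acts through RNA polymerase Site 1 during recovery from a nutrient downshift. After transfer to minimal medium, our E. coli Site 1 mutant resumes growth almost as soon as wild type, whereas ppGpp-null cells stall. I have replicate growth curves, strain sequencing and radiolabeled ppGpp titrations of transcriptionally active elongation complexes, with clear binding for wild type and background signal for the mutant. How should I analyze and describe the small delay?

Nearly normal curves from a binding-site mutant generally arise in one of two ways. Either the site contributes little to the response, or the mutation leaves it partly working. The second is a concern when substitutions spare the guanine pocket and nobody has measured binding. Your titrations address this directly, because active mutant elongation complexes give only background signal where wild-type complexes bind. You can therefore read the growth curves in the usual way.

For each culture, subtract the medium blank and plot log optical density against time. Fit the exponential portion after recovery, and take the lag as the time at which that line crosses the density at transfer. Report the difference between mutant and wild-type lags with a confidence interval, treating independent cultures as replicates. If the null cultures never resume growth, state how long you followed them and assign them no lag.

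Then write that ppGpp binding at Site 1 makes at most a small contribution to recovery under your conditions. The chapter needs no additional mutant.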